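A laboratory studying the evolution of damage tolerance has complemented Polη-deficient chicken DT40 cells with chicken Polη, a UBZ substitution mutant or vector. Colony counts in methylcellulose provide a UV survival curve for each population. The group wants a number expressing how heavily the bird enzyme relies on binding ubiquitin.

Colonies are rescued when polymerase both reaches chromatin and works there. A substitution can affect either step, and survival merges them. Human UBZ point mutants can be depleted from chromatin and rescue far less than a nuclear-targeted truncation without the UBZ. Since neither has a working domain, that difference cannot measure ubiquitin binding. Whether chicken Polη behaves likewise needs testing.

It follows that we need a second design. Use alignment to make the counterpart of human residues 1–511, append a nuclear localization signal, and verify folding and polymerase activity. Blot chromatin fractions for every construct before and after irradiation.

Let W, V, T and C be the doses leaving 37% survival for wild type, vector, truncation and a full-length control with its terminal PCNA-binding motif mutated. At matched expression, C − T roughly cancels that motif's loss. Dividing by total rescue gives (C − T)/(W − V). Prefer this estimate when the point mutant is depleted and underperforms the truncation, remembering that it includes other deleted sites.

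Finally, the remaining PCNA-binding motifs may compensate and shrink C − T. Disable them in both proteins. Poorer rescue by the truncation then supports a masked UBZ contribution.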